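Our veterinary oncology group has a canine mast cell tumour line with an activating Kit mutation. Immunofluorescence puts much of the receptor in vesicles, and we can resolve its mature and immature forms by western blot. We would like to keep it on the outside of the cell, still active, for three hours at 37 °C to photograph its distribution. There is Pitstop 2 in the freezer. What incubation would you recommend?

**Accepted answer:** Give 50 µM Pitstop 2 and 1 µg/mL filipin simultaneously for the full three hours. With Pitstop 2 by itself, active Kit apparently escapes through a second, filipin-sensitive pathway and gets destroyed during the incubation. Results vary between labs, and the evidence for rescue comes from mouse cells, so first test your dog line with vehicle, either drug and both. Look for membrane staining, then check that mature Kit, normalised to a loading control, matches vehicle. You need both findings before calling the receptor retained.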